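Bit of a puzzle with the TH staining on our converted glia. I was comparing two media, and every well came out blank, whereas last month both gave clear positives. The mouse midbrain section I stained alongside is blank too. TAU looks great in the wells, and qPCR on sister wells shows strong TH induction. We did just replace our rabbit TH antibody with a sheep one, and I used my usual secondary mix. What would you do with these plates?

Keep the plates, because you can probably rescue them. Your usual mix most likely has an anti-rabbit secondary and nothing that recognises sheep, which would explain the blank midbrain despite good TAU and qPCR.

Check the secondary labels, then test on the section and one well:

- Wash in PBS and block for an hour in 5% donkey serum with 0.1% Triton. Avoid goat or sheep serum.
- Add donkey anti-sheep at about 1:500 for one to two hours at room temperature, in a free channel. The primary should still be bound.
- Wash three times and image. If the signal is weak, repeat with fresh primary overnight at 4°C.

The catch is that anti-sheep also recognises goat IgG. If you used goat secondaries, it could make every TAU-positive cell look TH-positive, and a goat serum block can add background. In that case, restain with rabbit TH and anti-rabbit instead, provided TAU wasn't raised in rabbit. Use all donkey secondaries next time, with a control lacking the TH primary.

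If the section stays blank with the correct secondary, suspect the new primary. Titrate it around the datasheet dilution on sections containing substantia nigra, alongside the rabbit antibody if you can get some.

Meanwhile, store the plates sealed and dark at 4°C in PBS with 0.02% azide, where they should keep for a few weeks.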